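A lipid's head group sticks out only about a nanometre. Spot lipids on a membrane, add bulky blocking protein, and a true binding partner arriving later may leave no signal, possibly because the heads are buried. Supplying blocker and partner together can restore it. A routine preparation step, then, can decide whether a target is seen at all.

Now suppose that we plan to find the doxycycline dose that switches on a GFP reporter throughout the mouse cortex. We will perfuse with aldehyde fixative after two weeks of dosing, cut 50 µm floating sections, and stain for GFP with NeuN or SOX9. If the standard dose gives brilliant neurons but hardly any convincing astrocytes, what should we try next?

You may want to raise the dose. But notice that we would be judging production by binding, in a sample that we have chemically altered. If preparation covers the recognition site, the reading falls although the amount is unchanged. For lipid heads, read GFP epitopes, and for blocker, read the crosslinks that probably mask them. We might dose another cohort to induce a protein that was already there.

The lipid case cannot tell us which cells will suffer, and its remedy won't transfer, because our tissue is already fixed. You simply have to know that astrocytes can stain feebly for GFP while neurons stain well, and that heat can reveal them. So return to the spare sections. Before blocking, hold some at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine. Stain them alongside unheated neighbours, with transgene-negative tissue treated both ways, and keep the confocal settings constant. If astrocytes emerge only in the reporter tissue, assess every dose on heated sections.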